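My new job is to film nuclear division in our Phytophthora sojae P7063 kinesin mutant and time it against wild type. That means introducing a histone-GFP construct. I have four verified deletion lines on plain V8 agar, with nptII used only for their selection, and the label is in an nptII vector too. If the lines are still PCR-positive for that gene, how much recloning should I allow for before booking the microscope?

Possibly none, since genomic PCR can't tell me whether the old marker works. I need a line with no growth on 50 μg/ml G418 and no nptII transcript by RT-PCR. A faint grower would bury my labelled transformants in false positives.

Selecting twice with nptII works in a P7063 Avr1b-1 knock-out, but isn't established for kinesin mutants, so I'll also put protoplasts from the same batch, treated without plasmid, on G418 and look for an empty plate.

I'll transform whichever line passes both tests with the histone vector as it stands.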